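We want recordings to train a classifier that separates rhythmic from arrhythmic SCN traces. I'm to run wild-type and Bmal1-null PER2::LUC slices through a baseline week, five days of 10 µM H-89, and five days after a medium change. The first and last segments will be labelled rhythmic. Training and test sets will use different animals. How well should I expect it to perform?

Leakage between training and testing is the usual fear, but splitting by animal takes care of that.

The labels concern me more, since they equate withdrawing a treatment with restoring a function. An oscillation produced collectively, by cells that can't keep time alone, may remain stopped well after an extended block is withdrawn. There is no settled explanation. In my data, the final wild-type segments should be labelled correctly, while most final mutant segments would be arrhythmic traces labelled rhythmic. I'd expect poor scores on mutants, or a model that learns to accept noise, and I might wrongly blame the algorithm.

What little evidence exists says that Bmal1-null slices mostly need two washouts after prolonged H-89, despite its reversibility. I'll keep the five-day recording, then transfer both genotypes again into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin and collect at least another week. I'll label each segment by inspecting it for repeated peaks against that slice's baseline, allowing for mutant intervals that average about 18 hours and vary widely. The recovered mutant examples should come mainly from after the second washout.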